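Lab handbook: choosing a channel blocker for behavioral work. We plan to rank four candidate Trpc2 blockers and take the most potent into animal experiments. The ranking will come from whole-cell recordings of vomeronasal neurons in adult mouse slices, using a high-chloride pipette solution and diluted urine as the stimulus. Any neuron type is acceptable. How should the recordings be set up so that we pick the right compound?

1. Make 10 nM estradiol disulfate (E1050) your first bet, on apical neurons at −70 mV. In mice lacking one or both type 3 InsP3 receptor gene copies, responders give several hundred picoamperes. Urine at 1:100 gives about 3 pA, too little for ranking blockers.
2. Give vehicle, then five 5 s pulses, 4 min apart, because your mice need their own check of hit rate, size and repeatability.
3. If responses are frequent, large and steady, rank compounds using 1 − I(drug)/I(control) within each cell, since amplitudes vary widely.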